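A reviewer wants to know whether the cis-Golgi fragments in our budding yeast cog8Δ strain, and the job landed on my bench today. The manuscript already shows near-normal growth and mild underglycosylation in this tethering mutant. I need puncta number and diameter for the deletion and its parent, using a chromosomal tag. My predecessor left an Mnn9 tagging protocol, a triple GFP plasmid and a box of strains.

What does my marker have to do? It must be harmless in the mutant and label cisternae equally well in both strains. I can't assume either for Mnn9. COG supports the recycling of Golgi enzymes, so Mnn9 could drain away or scatter, and I would call that a change in morphology. Tagging it might also worsen the glycosylation defect enough to cost me the strain. Good growth is no reassurance, since ecm9Δ grows normally and still makes a poor host for this fusion.

Anp1 shares those weaknesses, and Vrg4 feeds the same enzymes, so neither is my fallback.

I'll search that box for a Golgi protein outside the affected pathway that is already tagged in cog8Δ. Otherwise I'll try Yol107w-3×EGFP, which ecm9Δ tolerates. That is thin support for another deletion, so I'll transform mutant and parent together, with SEC7 controls, and move on if only the candidate fails in the mutant alone.

Before measuring diameters, I need overlap with Anp1 in the parent, then a Sec7 comparison and total and punctate intensities in both. Putting COG8 back should undo any real fragmentation.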